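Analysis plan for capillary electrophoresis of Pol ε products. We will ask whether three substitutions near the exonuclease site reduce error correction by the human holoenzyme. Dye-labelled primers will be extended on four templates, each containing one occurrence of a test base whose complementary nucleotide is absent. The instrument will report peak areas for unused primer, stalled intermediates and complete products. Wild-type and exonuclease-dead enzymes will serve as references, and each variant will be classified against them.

Classification will rest on templates A, G and T. Template C will be reported separately, because wild type readily traverses it, predominantly inserting A, at about the exonuclease-dead level. Pooling all four would dilute real defects.

Reactions will contain activity-matched enzymes, several-hundredfold excess substrate and 200 µM of each supplied dNTP, as low concentrations can conceal differences. The endpoint will be 100 × complete peak area / (complete + stalled peak areas).

Because laboratories disagree on this base dependence, a pilot must confirm reference separation on each template used for classification.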